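One changed base under a primer can make four gene copies read as three. I've been reading about copy-number assays based on PCR ratios, where a variant copy can simply fail to amplify. Every repeat then lands neatly on the same wrong integer.

Plant transcript cloning has a similar trap. A gene with duplicated first exons can yield two transcripts that amplify unequally, probably because their leaders differ. The scarcer one may supply most of the clones until the forward primer is changed. In both cases, the tally records what the primers recover, and repetition preserves the error.

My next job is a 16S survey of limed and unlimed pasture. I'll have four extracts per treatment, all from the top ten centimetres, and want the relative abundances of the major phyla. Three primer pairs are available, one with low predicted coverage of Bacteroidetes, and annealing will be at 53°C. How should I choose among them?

I too will be counting different templates after copying them together, so those that copy best will take share from the rest. My phyla correspond to the gene copies and rival transcripts. The missing copy tempts me to expect too few Bacteroidetes, but the transcripts are the closer match, because share depends on the competition. A mismatched group could still beat my soil's average, perhaps helped by permissive annealing, and I would mistake an inflated figure for a minimum.

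So predicted coverage won't reliably tell me even the direction of bias. I'll score all three pairs by both weighted scores and plain mismatch counts, which limited evidence suggests may track sequencing better. Then I'll sequence the same extracts with each, and run qPCR on them for total bacteria, Bacteroidetes and the dominant groups. Dividing read share by qPCR share, I'll look for ratios above and below one, beyond replicate scatter, and keep the pair that best combines agreement, reproducibility and richness at equal depth.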